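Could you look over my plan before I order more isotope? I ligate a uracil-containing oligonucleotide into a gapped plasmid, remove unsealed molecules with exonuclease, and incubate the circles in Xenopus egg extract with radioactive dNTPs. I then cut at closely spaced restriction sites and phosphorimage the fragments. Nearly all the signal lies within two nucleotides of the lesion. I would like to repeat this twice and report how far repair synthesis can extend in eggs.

Reporting a two-nucleotide limit would mistake your substrate's behavior for the enzymes' capacity. Ligated circles are relaxed, which largely hides longer patches in egg extract, whatever the readout. With negative supercoiling, expect roughly two-thirds to exceed two nucleotides.

Split your preparation. Give half gyrase and ATP for about three hours at 37°C, and mock-treat the remainder. Phenol-extract and precipitate both, confirm supercoiling on a chloroquine gel, and map incorporation side by side. The evidence for this effect is limited, so let that pair decide, and report each result with its topology.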